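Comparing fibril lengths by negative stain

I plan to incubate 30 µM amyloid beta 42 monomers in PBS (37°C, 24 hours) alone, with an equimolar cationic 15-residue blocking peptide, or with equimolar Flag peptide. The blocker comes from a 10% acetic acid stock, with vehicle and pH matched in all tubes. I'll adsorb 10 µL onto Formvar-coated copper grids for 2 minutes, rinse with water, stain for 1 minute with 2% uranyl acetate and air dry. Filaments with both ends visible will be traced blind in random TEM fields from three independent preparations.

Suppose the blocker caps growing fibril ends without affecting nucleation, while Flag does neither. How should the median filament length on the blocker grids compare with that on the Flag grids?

Let's start in the tube. If nucleation carries on while ends get capped, each filament stops growing earlier, and the leftover monomer stays free or feeds additional filaments. We therefore expect shorter filaments, provided the grid reports them fairly.

Could the added peptides make deposits that we mistake for amyloid? Short, charged peptides at 30 µM will probably stay soluble and mostly rinse away. To shift a median, they would have to form numerous traceable filaments, and amorphous specks won't qualify. Phosphate does precipitate uranyl, but our water rinse removes most of it beforehand. The acetic acid could alter aggregation, but vehicle and pH are matched, and the acidic stain acts only briefly on material already adsorbed.

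Next we have the surface. A cationic coating could change how fibrils stick to Formvar or bundle together. That could readily change the number per field, but reversing our result would take strong selection for long filaments on the blocker grids, which we have little reason to expect. Requiring two visible ends also selects, since long filaments more often tangle or leave the field. This mainly trims the Flag distribution, while the tiniest capped species escape tracing. Both effects narrow the gap, but are unlikely to erase substantial capping.

So we should see a lower median length on the blocker grids than on the Flag grids, with Flag resembling amyloid alone. The size of the drop depends on capping efficiency, and our measurement may somewhat understate it.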